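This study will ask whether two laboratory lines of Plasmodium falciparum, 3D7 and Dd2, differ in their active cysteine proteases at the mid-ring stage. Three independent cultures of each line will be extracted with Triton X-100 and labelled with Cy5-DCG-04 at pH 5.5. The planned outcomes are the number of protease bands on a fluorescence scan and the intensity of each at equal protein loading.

Before any labelling, the probe will be incubated for 1 h in 10 mM NaOH and 10% DMSO, at a probe concentration of 100 µM. This step makes labelling more specific in ring-stage Triton extracts. Without it, the ethyl ester supplied as standard marks a number of proteins, of which active cysteine proteases are a minority, and both outcomes would be distorted.

Every extract will supply two portions, one preincubated for 30 min with 10 µM ALLN and one with vehicle. Both will receive 1 µM treated probe for 1 h at room temperature. Equal protein from the two lines will be resolved on one SDS-PAGE gel per replicate and scanned for Cy5. The first gel will additionally carry untreated probe, with and without ALLN, to verify that sensitive bands are retained and resistant ones reduced.

Because treatment may leave some background, a band will be scored as a protease only if ALLN eliminates it. Counts and intensity ratios between the lines will be calculated from those bands alone.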